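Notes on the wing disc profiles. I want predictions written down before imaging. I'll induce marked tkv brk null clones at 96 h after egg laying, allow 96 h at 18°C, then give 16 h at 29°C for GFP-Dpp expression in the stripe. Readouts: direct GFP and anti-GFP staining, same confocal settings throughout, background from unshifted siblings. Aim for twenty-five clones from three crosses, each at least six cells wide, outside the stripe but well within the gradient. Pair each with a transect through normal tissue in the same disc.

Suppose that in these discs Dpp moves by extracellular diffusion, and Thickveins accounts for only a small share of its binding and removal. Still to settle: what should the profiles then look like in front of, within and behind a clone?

With diffusion, the profile depends on how fast Dpp spreads and how fast it is removed. Decay length scales with the inverse square root of the removal rate, so losing, say, a tenth of removal lengthens it by roughly 5%, and only inside the clone. Across six to ten cells, that should be lost in the scatter between transects.

Could removing brk itself change how the cells retain or pass Dpp? It would have to alter the dominant binding or clearance substantially. But Brk is already low where Dpp signalling is strong, and deleting it prevents the rise that losing tkv would cause. That keeps these cells closer to their neighbours in character and stops their extrusion, so it gives me no reason to change the prediction.

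Both readouts should therefore track the paired normal transects. In front of a clone, I expect normal levels with no pile-up. Within it, I expect the same smooth decline. Behind it, I expect no shadow, with levels normal or imperceptibly higher.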